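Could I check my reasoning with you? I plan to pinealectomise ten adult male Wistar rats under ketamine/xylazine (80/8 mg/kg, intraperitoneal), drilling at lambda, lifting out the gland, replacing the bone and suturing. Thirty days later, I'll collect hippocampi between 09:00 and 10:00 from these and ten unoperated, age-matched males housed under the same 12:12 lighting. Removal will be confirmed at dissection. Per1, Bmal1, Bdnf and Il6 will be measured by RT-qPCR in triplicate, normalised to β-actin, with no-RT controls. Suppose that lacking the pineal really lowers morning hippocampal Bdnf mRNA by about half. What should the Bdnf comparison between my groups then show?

The groups differ in surgery as well as in the gland, so the question is whether enough of the operation's effect remains at day 30 to rival a twofold change. Ketamine can alter hippocampal Bdnf, but both anaesthetics have half-lives of roughly an hour or two, against a recovery of 720 hours. Their downstream transcriptional effects generally fade over hours to days. Postoperative stress lasts days, and inflammation from a clean craniotomy largely subsides within roughly one to two weeks. Loss of the nightly pineal melatonin signal, by contrast, continues throughout.

To conceal a halving, surgery would have to keep Bdnf doubled a month later. That is implausible after uncomplicated removal of a superficial gland without entering the hippocampus. Even a residual effect of 10–20% either way would leave the ratio at about 0.4–0.6. Serious bleeding from the overlying venous sinuses could cause lasting injury in an individual rat, so damage is worth noting when removal is confirmed.

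Daily rhythms are also unlikely to obscure the difference. Pinealectomised rats remain entrained by the light cycle, and both groups are sampled within the same hour, at the time of day for which the reduction is assumed.

The pinealectomised group should therefore show about half the control Bdnf level: a ΔΔCt near +1, with Bdnf crossing threshold about one cycle later after normalisation to β-actin. Sham-operated controls would strengthen attribution to the gland itself, but their absence does not change the expected result.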